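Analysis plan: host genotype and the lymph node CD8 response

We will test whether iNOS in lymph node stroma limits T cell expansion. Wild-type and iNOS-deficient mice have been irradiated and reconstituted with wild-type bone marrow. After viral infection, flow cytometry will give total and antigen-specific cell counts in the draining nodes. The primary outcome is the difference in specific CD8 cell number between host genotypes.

The primary comparison will be conditional on comparable node swelling. Inflamed nodes trap circulating lymphocytes, including specific precursors. Irradiated knockouts can fail at this even when intact knockouts swell normally, so removing a suppressor could appear to reduce expansion.

1. Both chimera types and unirradiated mice of both genotypes will each have infected and uninfected arms.
2. We will collect a fixed set of nodes before effectors leave, at a time chosen by pilot.
3. Within each group, we will divide infected by uninfected geometric mean cellularity, then repeat this for bystander lymphocytes alone. A ratio near one, while controls swell, will indicate failed trapping.
4. We will compare swelling through the group-by-infection interaction on log counts, with confidence intervals.
5. If swelling is comparable, we will interpret specific counts. An increase in knockout hosts that matches intact knockouts will support suppression by radioresistant cells, which include some leukocytes.

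Otherwise, we will report the stromal contribution as unresolved. Frequencies will not serve as a fallback, because priming conditions would still differ. Evidence for the defect is limited, so these controls will establish whether it occurs in our animals.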